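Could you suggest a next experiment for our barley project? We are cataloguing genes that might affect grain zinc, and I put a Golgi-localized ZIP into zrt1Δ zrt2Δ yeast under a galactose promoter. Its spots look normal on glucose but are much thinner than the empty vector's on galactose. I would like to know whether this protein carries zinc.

Spot both strains on galactose with and without 20 µM TPEN, a chelator that enters cells, using less if the vector strain struggles. Even in this uptake mutant, a Golgi ZIP may release enough zinc into the cytosol to slow growth. Look for the barley strain itself growing better with TPEN, since removing zinc should not ease a general expression burden. Adding zinc tells you less, because further sickness could reflect two unrelated stresses. The precedent is thin, so report rescue as consistent with zinc transport into the cytosol, and check that zinc add-back reverses it.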